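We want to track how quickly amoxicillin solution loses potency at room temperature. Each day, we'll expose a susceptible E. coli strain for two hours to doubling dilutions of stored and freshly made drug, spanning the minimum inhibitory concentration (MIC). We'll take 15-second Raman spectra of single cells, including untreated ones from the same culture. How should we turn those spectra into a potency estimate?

Day-to-day variation in the culture is the usual concern, but your daily fresh-drug series covers that.

The harder matter is getting one verdict from many individuals. Combine them too early, and those that don't respond water down those that do, while opposite responses offset each other. Psychologists meet this when hiding a demonstration leads a few people, for unknown reasons, to copy even its failed choices. Averaged, their distinct strategy passes for slight forgetting all round.

Amoxicillin near the MIC is known to split E. coli into subgroups. Some cells look untreated. Others gain at nucleic-acid bands such as 783 cm⁻¹ and lose at protein bands such as 1443 cm⁻¹, and still others do the reverse. A mean would make active dilutions look inactive just where you need to find the endpoint.

So classify first and combine afterwards. Background-correct and normalise over 650–1750 cm⁻¹, then subtract that day's control mean from every cell. Train a support vector machine on untreated cells versus cells at inhibitory doses of fresh drug. Use a radial kernel, as responders lie on both sides of the controls, and validate on held-out days.

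Start with eleven cells per dilution and eleven controls, and find the lowest nominal concentration where most cells vote "effect". Divide the fresh endpoint by the stored one to estimate remaining potency, treating a difference of one doubling as within the method's uncertainty.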